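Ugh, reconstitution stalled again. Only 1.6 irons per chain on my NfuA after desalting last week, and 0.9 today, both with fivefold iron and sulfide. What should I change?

Last week's prep probably worked. NfuA typically binds one [4Fe-4S] cluster per dimer, so full loading is 2 irons per chain and 1.6 is about 80%. Only today's 0.9 needs fixing, and more iron would mostly give you iron sulfide precipitate.

I'd suspect oxygen or incompletely reduced cysteines first, then aged reagents. Check the glovebox, equilibrate the desalting column with thoroughly anaerobic buffer, and pretreat 50 to 100 µM protein with 5 mM fresh DTT for an hour at pH 8. Make ferrous ammonium sulfate and sulfide solutions that day, replacing any wet or yellowed sulfide. Add three to four equivalents of iron per chain, then the same of sulfide slowly, and wait until the absorbance near 400 nm levels off, usually in two to three hours.

The cluster could also be coming off during cleanup, so compare spectra before and after desalting. A weak 400 nm shoulder beforehand points to poor assembly, while one that disappears, allowing for dilution, calls for a faster desalt with 1 mM DTT. If the final A400/A280 matches last week's, recheck your iron standards and protein assay instead.

If loading stays low, strip the protein with EDTA and DTT, desalt, and try catalytic IscS with 1 to 2 mM cysteine for slower sulfide delivery. At 1.6 to 2 irons with matching sulfide, call it done.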